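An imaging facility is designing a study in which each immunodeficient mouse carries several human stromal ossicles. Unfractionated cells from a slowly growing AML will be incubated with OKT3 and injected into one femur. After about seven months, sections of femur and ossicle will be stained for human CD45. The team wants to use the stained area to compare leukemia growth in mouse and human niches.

Most people would start with the femoral injection, hoping to avoid homing losses. Consider, though, what produces the signal:

Human CD45 area ≈ leukemia area + T-cell area + other human leukocyte area.

Slow AML needs months to contribute. Meanwhile, OKT3-coated T cells placed in bone can survive, perhaps because clearance is poorer than in blood. They can therefore inflate the signal and cause graft-versus-host disease, shortening the time available for leukemia to grow. Injecting an ossicle carries the same risk.

Intravenous delivery controls the T-cell term better while sacrificing little ossicle colonization, even in unirradiated mice. The method follows from this. Mature the ossicles for 4–8 weeks, treat cells with 1 µg OKT3 per million for 15–30 minutes, and inject 0.4–1.0 million intravenously without washing. Monitor welfare, and stain CD3 separately from CD33, CD34 and CD14 in monthly blood and final sections. If femoral delivery is indispensable, deplete T cells first.

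The mechanism is unproven and reports from other labs conflict, so check CD3 in a pilot using this slow sample.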